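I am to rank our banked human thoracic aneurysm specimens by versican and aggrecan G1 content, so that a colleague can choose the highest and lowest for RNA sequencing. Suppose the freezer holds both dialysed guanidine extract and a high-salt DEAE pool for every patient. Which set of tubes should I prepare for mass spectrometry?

The pools are tempting because they are proteoglycan-enriched, but in this tissue they give weaker G1 signal than the extracts. Fractionation strips out cleaved versican G1, and probably cleaved aggrecan G1. My "low" specimens could therefore just be heavily cleaved ones, and we would sequence the wrong patients. Ranking by whole-protein intensity wouldn't rescue this, since it can disguise missing G1. I'll deglycosylate and trypsin-digest the unfractionated extracts, tabulate each domain separately, and rank the specimens on their total extractable G1.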